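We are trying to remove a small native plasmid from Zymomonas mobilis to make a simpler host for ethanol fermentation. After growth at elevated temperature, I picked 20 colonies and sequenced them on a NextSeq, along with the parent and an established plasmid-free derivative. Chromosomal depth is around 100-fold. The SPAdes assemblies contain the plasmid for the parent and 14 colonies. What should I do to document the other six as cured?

Map the reads from those six colonies back to the plasmid before calling any of them cured. The assembler can produce the very result you are hoping for: standard SPAdes sometimes loses a plasmid completely, graph nodes included, from reads that are sufficient to rebuild it. Neither 100-fold depth nor recovery in the parent excludes this. I know of no dependable rate for Zymomonas, so each candidate needs its own check.

Use trimmed reads, and make the mapping target the plasmid plus the candidate's assembly, so that anything common to both shows up as ambiguous. Divide the number of plasmid bases covered by the plasmid's length to obtain breadth. Divide its median depth by the median across the chromosome to obtain relative depth.

Base your cutoffs on the parent and the plasmid-free derivative, keeping only one copy of the plasmid in the parent's target. A candidate with almost total breadth and parent-like depth still carries it. Coverage restricted to mobile elements is no evidence of retention. A weak signal along the whole plasmid deserves attention, as it could reflect either a partly cured population or contamination from another sample.

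Follow up by assembling the same reads with plasmidSPAdes and repeating your search, especially for candidates that map positive. Changing the assembler or k-mer lengths is also worth trying. Recovery supports retention, but failure cannot certify curing, since a plasmid at about chromosomal depth can escape plasmidSPAdes.

For uncertain candidates, perform PCR for a region unique to the plasmid on the same DNA that went into the library, with both controls.

Document those with ample reads and no plasmid-specific coverage as "not detected in the reads". Note that this cannot exclude loss while growing the sequencing culture, extracting DNA or making the library. Your present evidence supports only "not detected in the assembly", with at least 14 of 20 colonies retaining the plasmid.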